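Staining whole insect glands is meant to show which species keep lipid in the central cavity. I read that the wall can shut the dye out in one species while admitting it in close relatives. Every replicate then looks empty until someone pierces the gland and stains again.

Antibodies on intact T cells have a similar blind spot. Older cultures keep much of the receptor TIM-3 indoors, so the surface signal can drop while whole-cell extracts show a rise. In both cases, unequal access passes for unequal content.

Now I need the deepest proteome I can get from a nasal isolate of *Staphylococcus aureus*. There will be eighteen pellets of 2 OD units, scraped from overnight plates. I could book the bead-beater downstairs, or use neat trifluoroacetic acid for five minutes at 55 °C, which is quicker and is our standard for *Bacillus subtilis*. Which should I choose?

The acid has to work inward from outside, like the dye and the antibody, and *Bacillus* is my well-staining relative. Its success can't vouch for another wall, even a Gram-positive one. For *S. aureus*, I should expect the acid to give only about a third as many peptides, though the gap may vary by strain. Incomplete wall disruption is a plausible, unconfirmed reason. Either way, I'd miss proteins that my isolate really makes.

I'll book the beater. Each pellet gets 500 µL of 2% SDS, 10 minutes at 95 °C, and three 45-second bursts at 6.5 m/s with 0.1 mm silica, followed by a spin and SP3 cleanup. Dead cells and a good protein reading won't persuade me to switch to acid. That would take comparable peptide identifications from a split culture of this isolate.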